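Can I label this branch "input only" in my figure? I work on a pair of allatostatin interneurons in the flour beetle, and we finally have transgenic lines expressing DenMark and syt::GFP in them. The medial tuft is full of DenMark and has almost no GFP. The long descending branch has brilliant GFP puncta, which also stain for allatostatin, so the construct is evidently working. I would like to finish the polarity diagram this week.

That label could erase real output synapses. In peptidergic cells, syt::GFP can mostly follow dense-core vesicles, while classical transmitter sits in a separate pool of small clear vesicles. Your brilliant puncta contain peptide, so they don't show that the reporter detects the clear pool.

Express nsyb::GFP and co-stain for allatostatin. If the tuft has nsyb::GFP without peptide, it probably both sends and receives. The reporter preference is inferred from one fly cell class, so confirm by serial-section immunogold electron microscopy, looking for clustered clear vesicles opposite a postsynaptic thickening. Meanwhile, write "input, synaptic output unresolved."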